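X-ray measurements of strain are intended to show how far collagen fibrils stretch, as a percentage of their initial repeat spacing. The glycating agent methylglyoxal shortens that spacing before any stretching begins. Treated and untreated fibrils can then reach an identical final spacing and still return very different percentages.

Scaling RNA sequencing counts is likewise intended to make samples comparable. It presumes that each gene rises in step with total reads, and genes that don't are left with trends that create or mask correlations. The mechanisms differ, but each method trusts a reference whose behavior needs testing.

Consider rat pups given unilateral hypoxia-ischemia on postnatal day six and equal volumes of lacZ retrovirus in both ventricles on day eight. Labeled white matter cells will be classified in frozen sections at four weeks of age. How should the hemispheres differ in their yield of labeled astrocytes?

Equal doses invite the assumption of equal labeled totals. Like the initial spacing, however, these totals are established in tissue already treated, and converting to percentages will no more guarantee comparability than scaling reads does. A smaller total would make astrocyte production look greater than it is.

Expect fewer labeled cells on the injured side. Stem cells expand there, but the dividing progenitors that take up most of the virus are probably depleted. Expect also an astrocyte share two to three times higher, which leaves the change in number open.

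To resolve it, measure R, the ratio of injured to contralateral labeled cells, in the same white matter at the same age. Multiply R by the fold change in share. A 2.5-fold rise represents additional labeled astrocytes only when R is above 0.4.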